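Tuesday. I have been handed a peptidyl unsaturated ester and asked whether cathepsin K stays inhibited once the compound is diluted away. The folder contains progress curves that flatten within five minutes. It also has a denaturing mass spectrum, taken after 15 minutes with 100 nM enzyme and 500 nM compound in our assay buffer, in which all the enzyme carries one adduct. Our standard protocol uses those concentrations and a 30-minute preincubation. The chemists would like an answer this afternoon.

Is half an hour enough? With mild electrophiles it can fall short when the enzyme lingers in a tight complex and the covalent step takes hours. Flat progress curves would not exclude that, and if they were all I had, I would compare short and overnight incubations.

The spectrum answers the question, though. A noncovalent complex would have come apart on denaturation, yet all the enzyme was modified by 15 minutes under the conditions I will use. No unreacted pool is waiting to convert, so an overnight incubation would only age the protein.

I will run the standard protocol. I will preincubate for 30 minutes alongside vehicle and our reversible and irreversible references, then dilute 100-fold into substrate at about five times Km. Recovery will be the final rate divided by the vehicle rate.

The dilution still has to show whether the inhibition lasts, so I will watch for upward curvature. If recovery is negligible and the trace stays straight, I will report irreversible inhibition on the assay timescale this afternoon, with the preincubation time stated.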